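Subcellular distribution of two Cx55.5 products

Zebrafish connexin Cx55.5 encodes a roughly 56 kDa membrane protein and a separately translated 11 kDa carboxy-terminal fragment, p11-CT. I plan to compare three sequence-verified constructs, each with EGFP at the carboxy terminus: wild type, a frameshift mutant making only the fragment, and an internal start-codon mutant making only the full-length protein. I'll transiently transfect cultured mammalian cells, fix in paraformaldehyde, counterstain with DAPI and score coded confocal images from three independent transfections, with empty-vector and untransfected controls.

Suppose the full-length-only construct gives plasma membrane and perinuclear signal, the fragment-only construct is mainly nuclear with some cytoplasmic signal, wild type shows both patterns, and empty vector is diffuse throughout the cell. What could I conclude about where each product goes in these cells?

The main question is whether EGFP, at about 27 kDa, could dictate the location of an 11 kDa fragment. The fusion is about 38 kDa, below the rough 40–60 kDa range at which passive passage through nuclear pores becomes slow. It should cross in minutes to tens of minutes, compared with a day or so of typical expression, so the tag is unlikely to keep it out. Diffusion alone, however, gives similar concentrations on both sides, as the empty vector shows. A mainly nuclear pattern requires import or retention, which EGFP alone evidently does not supply.

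The full-length fusion is about 83 kDa and is inserted into the membrane during translation, so the tag cannot plausibly redirect it to the nucleoplasm. Tagging can disturb carboxy-terminal interactions and junction turnover, but the plasma membrane signal shows that delivery still occurs. Substantial release of free EGFP would add a diffuse haze, which would explain neither pattern.

Transient overexpression could also saturate binding sites or trafficking. Saturated nuclear import or retention would leave extra fragment in the cytoplasm, understating its nuclear preference. Connexins typically turn over within a few hours, so continuous synthesis keeps an appreciable pool in the endoplasmic reticulum and Golgi. Overexpression may enlarge that perinuclear pool, which affects the proportions without erasing the difference between products.

The results would therefore support distinct destinations in these cells. Tagged full-length Cx55.5 reaches the plasma membrane and occupies a perinuclear, probably secretory, compartment, whereas tagged p11-CT concentrates in the nucleus without needing the full-length protein. The combined wild-type pattern fits production of both, with the fragment accounting for the nuclear signal. The images would not distinguish active import from nuclear retention, or establish the distribution of the native proteins in zebrafish retina.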